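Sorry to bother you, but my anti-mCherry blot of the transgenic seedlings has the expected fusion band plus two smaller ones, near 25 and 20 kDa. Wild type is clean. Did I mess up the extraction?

Probably not, as both bands are common with mCherry fusions, and the clean wild type shows they come from your transgene. The one near 20 kDa is most likely made during sample heating, which breaks the mCherry backbone at its chromophore. The one near 25 kDa is probably free mCherry, a protease-resistant remnant left when the fusion is cut, either in the plant or in the extract.

One more gel should sort this out:

1. Split an extract, heating half at 95 °C for 5 minutes and half at 37 to 50 °C for 15 minutes. If the 20 kDa band fades with gentle heating, that explains it. Incompletely unfolded mCherry may run at a slightly different size.
2. Grind fresh seedlings in liquid nitrogen and put the powder straight into SDS sample buffer, or precipitate with TCA and acetone. If the 25 kDa band drops, it arose during extraction, so work cold and fast with fresh protease inhibitors.
3. Include a free mCherry sample as a size reference if you can get one.

If the 25 kDa band persists, it probably exists in the plant. That is fine for confirming expression, but matters for localisation or movement studies because free mCherry still fluoresces. If it is a substantial share of the signal, try a different linker or tag the other end.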